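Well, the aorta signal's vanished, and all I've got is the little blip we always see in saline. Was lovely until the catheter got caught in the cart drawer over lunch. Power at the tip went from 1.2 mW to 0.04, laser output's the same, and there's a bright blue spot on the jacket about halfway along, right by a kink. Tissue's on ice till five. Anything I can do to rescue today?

The fiber has almost certainly broken at the kink, so your best rescue is a spare catheter. The blue spot is escaping excitation light, and the blip is your usual probe background. Shutter the laser before handling it. Straightening or taping won't restore the signal.

Without a spare, use a bare fiber. Take a silica patch cord of similar core size, or cut the catheter several centimeters on the laser side of the kink, then strip and cleave it. Only cut if you're willing to lose the option of a manufacturer's repair. With rotation off, open the aorta lengthwise and measure point by point, with the tip clamped 1 to 2 mm above the moist surface. If you have a splicer and the fiber is accessible, a splice may work for stationary measurements, but give it half an hour at most.

Whichever you use, reset the tip power to about 1.2 mW and record a fresh saline background, instrument response and standard. A shorter fiber brings the signal earlier by about 10 ns per meter removed, so move your acquisition window. If the blip normally precedes the signal, it probably comes from the launch end and won't move, so keep close to the original length if you can, or subtract the saline trace if they overlap.

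Meanwhile, keep the aorta cold in saline-damp gauze, off direct ice. If nothing works by four, refrigerate it for tomorrow morning and note the delay. Collagen and elastin signals generally keep overnight, though NADH won't.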